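When does a normal result fail to show that something is intact?

After a conditional receptor deletion, mice can perform normally, with nearly normal RNA staining in a brain region, although many neurons there have no receptor currents. The unaffected cells probably dominate the stain and may sustain the behaviour. Recording single neurons uncovers the loss.

Mice with a humanised MC4R appetite receptor also pass their test, eating less after a standard dose of activator just as controls do. That dose is enough to max out even their less sensitive response. Neither test needs everything to be working.

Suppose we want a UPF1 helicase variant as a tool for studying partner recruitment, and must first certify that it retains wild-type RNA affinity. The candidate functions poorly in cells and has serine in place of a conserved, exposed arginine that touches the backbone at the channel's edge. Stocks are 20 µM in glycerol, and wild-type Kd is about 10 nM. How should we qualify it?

Any acceptance test with a wide surplus will pass impaired candidates. Micromolar RNA would resemble the standard dose, and a pulldown band the reassuring stain, so we could blame partner recruitment for an RNA-binding defect. Since every molecule is altered, the remedy follows the dosing case: lower the input.

Even an important backbone contact can be lost with little change in the band, probably through compensation and saturation. Experience across labs is mixed, so check each variant.

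1. Inspect the remaining contacts. If there are many and reagents far exceed Kd, expect a nearly wild-type band.
2. Titrate both proteins against trace RNA by gel shift, from 1 nM to 1 µM.
3. Accept the variant only if the fitted Kd values agree within a margin set beforehand.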